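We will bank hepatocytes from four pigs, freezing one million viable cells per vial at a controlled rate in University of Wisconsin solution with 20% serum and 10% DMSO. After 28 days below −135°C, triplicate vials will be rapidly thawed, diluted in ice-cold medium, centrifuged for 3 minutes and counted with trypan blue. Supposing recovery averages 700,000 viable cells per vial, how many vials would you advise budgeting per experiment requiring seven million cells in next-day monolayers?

Let's start with the arithmetic: seven million divided by 700,000 is ten vials. That gives us seven million cells that exclude trypan blue just after thawing. Our experiment, though, needs seven million cells attached and alive the next day, so we have another step to account for.

Trypan blue tells us that a membrane is intact at that moment. Freezing and thawing also damage hepatocyte mitochondria and adhesion proteins, and trigger cell death that unfolds over hours. Many cells we count as viable will therefore never attach, or will detach overnight and leave with the first medium change. University of Wisconsin solution and controlled cooling reduce this injury without abolishing it, and hepatocytes will not divide enough overnight to replace the losses.

How much does that matter? Ten vials would suffice only with essentially complete attachment, which even fresh hepatocytes rarely achieve. As a rough planning estimate, we might retain 30 to 60% of the viable thawed cells on collagen. At 60%, each vial gives us 420,000 attached cells and we need 17 vials. At 40%, it gives 280,000 and we need 25. At 30%, we need 34. Our four pigs could also differ considerably in attachment despite similar trypan blue counts, so a single average may leave us short with the poorest batch.

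We should provisionally budget about 25 vials per experiment, since ten would probably give only two to four million cells in the monolayers. Before fixing that number, we thaw test vials from each pig, plate them under the intended conditions, wash at about 24 hours and count the viable attached cells. Seven million divided by that yield per vial, plus a modest reserve, gives us the working budget for each pig.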